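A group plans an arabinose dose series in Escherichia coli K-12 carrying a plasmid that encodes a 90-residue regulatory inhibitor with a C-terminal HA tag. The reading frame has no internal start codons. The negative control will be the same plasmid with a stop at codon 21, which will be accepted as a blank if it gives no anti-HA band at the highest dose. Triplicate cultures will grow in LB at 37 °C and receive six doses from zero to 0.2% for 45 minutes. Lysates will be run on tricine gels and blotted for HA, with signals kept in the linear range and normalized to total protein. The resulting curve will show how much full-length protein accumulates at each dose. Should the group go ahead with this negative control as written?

What we need from this control is narrow: it should show that the band we quantify depends on translation of the tagged reading frame. An early stop provides that as long as ribosomes cannot reach the tag, so let's consider how they might.

They could restart downstream and make a tagged fragment, but our frame has no internal start codons. Even an unusual initiation event would matter only if it made detectable HA signal, which we would see on the blot.

They could also read through the stop. That is a real possibility in K-12, since several common strains carry an amber suppressor, TGA can be leaky, and we haven't specified the strain or codon. The product would run at essentially full length. However, we accept the blank only if it shows no band at the highest dose, where readthrough should be easiest to see, so the plan already tests for this.

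We might worry that the remaining 20-residue peptide, or the transcript itself, retains some regulatory activity. That would matter if we were using the mutant as an inactive control for growth or target gene expression. Here we are measuring only HA-tagged protein, and neither can supply the epitope.

Could the blank miss background present in the experimental lanes? It shares their host, vector and inducer, so it should reveal host proteins that cross-react with the antibody. And although intermediate arabinose doses can induce some cells and not others, our curve reports accumulation across the culture, and the blank is judged at the top dose.

We should go ahead with the control as written. We can be quite confident that it will give an empty lane at the inhibitor's position and serve as a valid blank for this curve.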